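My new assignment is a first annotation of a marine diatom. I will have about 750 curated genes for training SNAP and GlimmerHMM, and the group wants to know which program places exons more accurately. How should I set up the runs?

A shared export might handicap one program. In Toxoplasma gondii, 1,000-base training flanks cost SNAP up to about ten points of exon sensitivity and specificity relative to 250, while GlimmerHMM's exon scores hardly shift. My diatom may prefer other lengths, so I will export identical genes with 250, 500 and 1,000 bases per side, fix bad coordinates and rejected genes, and train both programs on three gene samples. I will score exact exons within curated genes on a withheld chromosome. Each program gets whichever length wins by more than the sample variation, or otherwise my usual one.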